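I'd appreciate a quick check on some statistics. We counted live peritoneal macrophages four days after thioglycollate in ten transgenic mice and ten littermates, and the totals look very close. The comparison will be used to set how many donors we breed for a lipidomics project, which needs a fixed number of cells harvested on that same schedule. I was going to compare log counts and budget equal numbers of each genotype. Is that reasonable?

Yes, compare the log counts and report the ratio of geometric means with its confidence interval. Similar totals become misleading when they are taken as proof of normal migration, since reduced entry and reduced exit could offset each other. Such a claim would call for a brief LPS exit challenge and transwells. You are budgeting a day-4 harvest, so accumulation is exactly the quantity you need. Divide the required cell number by a conservative yield per mouse, allow a few spare donors, and breed equal groups if those estimates match.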